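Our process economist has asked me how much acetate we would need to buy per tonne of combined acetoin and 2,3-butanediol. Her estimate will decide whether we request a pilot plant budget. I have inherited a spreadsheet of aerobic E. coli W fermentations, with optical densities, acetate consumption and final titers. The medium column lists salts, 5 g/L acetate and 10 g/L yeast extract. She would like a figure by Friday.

The purchase figure is the reciprocal of the yield, so I need a yield that really belongs to acetate. This spreadsheet can't give me one. With so much extract, the cells might have made nearly the same titer without any acetate, and I would be costing a plant around the wrong raw material. A blank could establish that, but it wouldn't give us a working process. I need new runs in a medium that supports conversion.

1. I'll replace the broth with well-buffered mineral medium, trace metals, 5 g/L acetate and 0.88 g/L aspartate. This is the change that matters most.

2. I'll add nicotinic acid at 7.5 mg/L, pantothenate at 6.8, thiamine at 4.5, pyridoxine at 1.75, riboflavin at 0.53, biotin at 0.075 and folate at 0.05. Cutting these to save money could roughly double the acetate bill in reactors.

3. I'll compare our host with one lacking ldhA and adhE, which I expect to be the better choice even under aeration.

4. In flasks with and without acetate, I'll vary aspartate from none to twice the recipe and take the least that maintains net output. The doubled dose should lift the background while leaving the difference unchanged.

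5. After two passages in production medium, I'll start reactors with washed, exponential-phase cells at OD600 0.5, 30°C and pH 7. Later pulses will contain only acetate, restoring 4 g/L. Product should keep rising once aspartate is exhausted.

6. I'll subtract the summed diols of a matching acetate-free run and divide by acetate consumed, then invert that yield.

For Friday, I'll offer a provisional 0.07–0.09 g/g, meaning roughly 11–14 tonnes of acetate per tonne of diols before recovery losses, with aspartate and vitamins costed separately. I'll explain that this range has only thin, laboratory-scale support and no isotope confirmation, so the budget request should wait for our own measurements.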